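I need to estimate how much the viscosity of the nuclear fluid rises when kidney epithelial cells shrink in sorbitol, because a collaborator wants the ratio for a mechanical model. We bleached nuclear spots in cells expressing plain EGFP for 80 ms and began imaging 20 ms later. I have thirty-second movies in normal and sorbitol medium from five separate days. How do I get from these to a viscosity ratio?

A quick ratio of fitted diffusion coefficients could hand your collaborator a viscosity change that never happened. If sorbitol slows just a few percent of the EGFP, those molecules stay in the beam and bleach disproportionately. A one-component fit then gives a lower D even if the rest diffuse normally. Reports conflict on whether plain EGFP has such a pool, so test for it in both media.

1. Within each measured nuclear outline, with no-flux boundaries, let two pools obey ∂cᵢ/∂t = Dᵢ∇²cᵢ − k(x,t)cᵢ, where k is the bleaching rate. Start them uniformly at 1 − f and f, with f the slow fraction.

2. Simulate the 80 ms bleach and 20 ms delay, tuning k to match the first post-bleach profile. That image alone cannot initialise both pools, and assuming instant bleaching also lowers D.

3. Sum the pools over your measurement region and normalise as for the data. Include imaging losses only if you have not corrected them.

4. Fit each condition by least squares, including the tail, first with f = 0. Then free f and both coefficients, trying several starts around 0.05, 50 µm²/s and 1 µm²/s.

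5. Average residuals across nuclei, watching the earliest frames. Retain the slow pool only where it removes a reproducible mismatch. If its coefficient is poorly determined, share it across nuclei and check your conclusion with it fixed at 0.5 and 1 µm²/s.

6. Compare fast D and whole-nucleus, pre-bleach f separately, resampling days for confidence intervals.

7. If possible, cross-check by fluorescence correlation spectroscopy, comparing one- and two-component residuals there too. A bleaching estimate two to three times lower suggests an inadequate model.

The apparent viscosity ratio, sorbitol over normal, is fast D in normal medium divided by fast D in sorbitol, at equal temperature. It applies to EGFP-sized probes. Report f only as a description, since anomalous diffusion or photophysics can resemble a slow pool.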